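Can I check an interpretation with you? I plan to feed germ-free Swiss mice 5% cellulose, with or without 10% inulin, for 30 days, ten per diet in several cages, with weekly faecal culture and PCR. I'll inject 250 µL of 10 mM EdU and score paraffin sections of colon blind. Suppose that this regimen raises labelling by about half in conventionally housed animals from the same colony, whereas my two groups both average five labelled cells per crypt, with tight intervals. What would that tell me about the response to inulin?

The detail that matters most is that your conventionally housed responders come from the same colony. With a negative result in Swiss mice, I would otherwise wonder whether the strain simply doesn't respond to inulin, since dietary responses can vary with genetic background. For that to explain your result, though, Swiss mice would also have to be unresponsive when they carry microbes, and yours increase their labelling by about half on this regimen. That disposes of the strain explanation.

The germ-free result is also an informative negative. A comparable response would take you from five to about 7.5 labelled cells per crypt, which tight intervals around five in both groups would exclude. Five cells per crypt shows that EdU delivery and detection worked, and leaves plenty of room for an increase. Several cages per diet and blind scoring support the comparison, while the weekly culture and PCR, assuming they stay negative, confirm that the animals remained germ-free.

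I would conclude that the inulin-induced rise in colonic epithelial proliferation, measured as cells in S phase, requires the microbiota. Inulin alone is not sufficient under these conditions. That fits its biology, because mice cannot digest it with their own enzymes and gut bacteria ferment it readily. The experiment doesn't identify which organisms or signals are responsible, but you can report the response as microbiota-dependent.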